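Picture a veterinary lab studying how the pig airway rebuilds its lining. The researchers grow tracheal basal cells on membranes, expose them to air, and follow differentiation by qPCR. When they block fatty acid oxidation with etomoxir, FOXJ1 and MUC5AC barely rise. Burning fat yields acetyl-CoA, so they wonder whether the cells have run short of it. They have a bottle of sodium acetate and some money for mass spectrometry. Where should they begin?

They should begin by asking what acetate does without etomoxir. At 5 mM, even with pH corrected, acetate or citrate can stop airway differentiation, perhaps through feedback on fat oxidation. The spectrometer could show acetyl-CoA restored while the supplement itself hides the rescue.

So run vehicle, etomoxir, acetate and both in at least three independent cultures, matching sodium and pH, with a day 0 baseline. Call the mean log expressions V, I, S and B. Rescue is (B − I)/(V − I), but first calculate its approximate ceiling, (S − I)/(V − I). If that is near zero, the rescue is uninformative. Find a harmless dose, if one exists, and repeat before measuring metabolites.

Then turn the question around. With fat oxidation intact, does blocking SLC25A1 or ATP citrate lyase, which supply cytosolic acetyl-CoA, reproduce the defect? It can reduce ciliation. Believe a negative only after confirming depletion, say by histone acetylation, and trying knockdown or BMS-303141. Labs disagree here, and evidence on the supplements is thin, so check both effects in your own cells.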